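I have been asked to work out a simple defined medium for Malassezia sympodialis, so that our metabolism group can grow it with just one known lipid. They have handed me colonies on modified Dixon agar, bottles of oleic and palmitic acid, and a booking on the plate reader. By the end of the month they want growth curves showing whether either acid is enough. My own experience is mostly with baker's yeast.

The natural first move is to disperse the acids in Brij-58, as I would for Saccharomyces cerevisiae fatty acid synthase mutants. But lipid-starved M. furfur and M. pachydermatis will not grow that way, even on 1 mM oleic or palmitic acid, and reducing the detergent does not rescue them. Whether Brij inhibits cells or fails to deliver the acid is unknown. I could end up rejecting two perfectly good nutrients.

Those species grow efficiently on the same acids in 1% Tergitol NP-40 and not at all on Tergitol alone, so that is my leading candidate. I must check the label, since Nonidet P-40 is something else. Tween would defeat the purpose by bringing its own fatty acid mixture.

That knowledge comes from just one strain of each species, and mine is neither. My first plate therefore needs each carrier with and without palmitic acid, plus oleic acid alongside.

I also need hungry cells, because the weak growth in old Brij protocols may have come from rich medium or resuspension Tween. I will pick colonies into water, then shake about 5 million cells per ml at 33°C for three days in minimal medium free of lipid and detergent. I cannot assume this species tolerates that, so some starved cells go back into Dixon medium. Its relatives resume growing in about a day.

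Meanwhile I will make 10 mM acid stocks in 10% carrier, warming and filtering them, and rewarm the palmitic stocks on the day. Each well gets 120 µl minimal medium, 15 µl stock and 15 µl cells. I will log OD600 every hour for 72 hours with shaking at 33°C, subtract matching cell-free blanks, and confirm under the microscope that any cloudiness is yeast rather than aggregated acid.

I will accept a recipe if the cells grow with the acid and stay flat with its carrier alone.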